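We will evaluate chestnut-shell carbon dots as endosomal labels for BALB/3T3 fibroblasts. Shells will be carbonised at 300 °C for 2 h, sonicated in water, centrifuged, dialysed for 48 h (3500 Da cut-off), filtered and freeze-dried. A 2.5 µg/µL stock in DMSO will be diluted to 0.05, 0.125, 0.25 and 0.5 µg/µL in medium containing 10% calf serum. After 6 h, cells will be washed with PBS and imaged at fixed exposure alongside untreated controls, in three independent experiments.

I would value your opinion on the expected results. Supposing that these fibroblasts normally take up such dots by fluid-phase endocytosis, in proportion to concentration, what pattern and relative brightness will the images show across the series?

Following your dots from the shells, losses during centrifugation, dialysis and filtration reduce yield, but they precede weighing and leave the dose ratios intact. The dots could themselves be toxic, although dialysed biomass dots are usually tolerated reasonably well over six hours.

The dilution step matters much more, because the dots bring their solvent with them. Your stock is diluted 50-, 20-, 10- and 5-fold, giving 2%, 5%, 10% and 20% DMSO, against a usual limit of roughly 0.5%. Proportional uptake would give puncta with background-subtracted brightness of 1:2.5:5:10, but that requires working endocytosis and intact membranes. Six hours in 5% DMSO will stress the cells, 10% will injure many, and 20% will probably kill most. Dots can then enter directly and bind throughout the cell, while your PBS wash removes detached cells and unbound dots. Untreated controls cannot separate these solvent effects from those of the dots.

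I would expect faint cytoplasmic puncta with dark nuclei at 0.05 µg/µL, disturbed uptake at 0.125, and fewer, rounded cells with diffuse staining, possibly including nuclei, at 0.25 and especially 0.5. Those cells may be bright, but their brightness will not measure endocytosis or reliably follow dose. Since your dots were extracted in water, make the stock in water or medium, match the vehicle across wells, and include a membrane-integrity stain.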